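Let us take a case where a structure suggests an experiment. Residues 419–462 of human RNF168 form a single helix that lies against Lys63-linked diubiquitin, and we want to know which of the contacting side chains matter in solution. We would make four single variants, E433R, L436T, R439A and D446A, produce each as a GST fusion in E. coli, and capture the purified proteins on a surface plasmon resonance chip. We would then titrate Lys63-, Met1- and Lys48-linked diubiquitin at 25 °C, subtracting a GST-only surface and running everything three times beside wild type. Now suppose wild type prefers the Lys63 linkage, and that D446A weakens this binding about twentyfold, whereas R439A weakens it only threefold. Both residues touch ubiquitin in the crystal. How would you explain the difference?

The obvious reading is that Asp446 contributes more binding energy than Arg439. At 25 °C, a twentyfold loss of affinity corresponds to roughly 1.8 kcal/mol and a threefold loss to roughly 0.65 kcal/mol. A crystal shows us which residues touch, but not what each contact is worth. Asp446 probably makes well-placed hydrogen bonds or a salt bridge that cannot easily be replaced, whereas Arg439 may make a more flexible, solvent-exposed contact for which water largely compensates.

We would be misled if D446A instead weakened binding by spoiling the fold. However, this fragment is a single helix, with no tertiary core to disrupt, so what counts is its tendency to be helical. Alanine favours a helix considerably more than aspartate does, and about as much as arginine. Even if we lost a salt bridge along the helix, the small cost would hardly explain a twentyfold effect.

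The first reading therefore holds. We conclude that Asp446 is a major contributor to binding Lys63-linked diubiquitin, and that Arg439 makes a real but modest contribution.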